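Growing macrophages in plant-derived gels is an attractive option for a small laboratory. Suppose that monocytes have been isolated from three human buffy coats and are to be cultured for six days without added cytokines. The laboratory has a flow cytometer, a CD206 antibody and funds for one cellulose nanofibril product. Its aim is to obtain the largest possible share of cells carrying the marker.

Select the product by its surface group, since negatively charged gels are not interchangeable. At comparable stiffness and substitution, expect phosphate to turn most cells positive, the common carboxylate about half as many, and sulfate only around a quarter of the population. Start with 0.5% phosphorylated gel and preserve its concentration by adding 10× PBS at one part to 19, followed by concentrated cells at one part to 20. Because supporting evidence is sparse, check every new supply against unstimulated and M-CSF/IL-4 cultures from the same donor.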